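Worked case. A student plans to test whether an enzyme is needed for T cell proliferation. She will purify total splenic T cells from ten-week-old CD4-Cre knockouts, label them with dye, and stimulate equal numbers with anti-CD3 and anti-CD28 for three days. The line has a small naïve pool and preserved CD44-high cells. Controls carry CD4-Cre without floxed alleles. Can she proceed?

Toxicity from Cre itself is the familiar concern, but both groups express it. The less obvious difficulty is that the animal has already selected her sample. A harmful modification removes the cells that carry it, allowing rare unmodified ones to repopulate, and a pooled assay then reports on the replacements.

The preserved CD44-high cells could be just such descendants of cells that Cre missed, even at ten weeks. They would pull the dye profile toward wild-type behaviour, making a necessary enzyme seem dispensable.

She should first sort six fractions from mice of this age: naïve, CD62L−CD44+ and CD62L+CD44+ cells of both the CD4 and CD8 lineages. Each needs genomic PCR for the floxed and deleted alleles. She can then stimulate a subset with confirmed deletion beside the same subset from controls. If the CD44-high cells prove undeleted, she should exclude them, and record that mutants fail to persist or compete in that compartment.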